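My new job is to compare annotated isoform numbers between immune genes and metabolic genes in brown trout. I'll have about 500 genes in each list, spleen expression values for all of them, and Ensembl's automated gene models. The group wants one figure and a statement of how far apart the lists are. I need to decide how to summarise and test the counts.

These numbers will have passed through software that decides how many models to retain. Any tally with a maximum is exact below that value and only a minimum once it gets there. Averaging the two sorts together shortchanges whichever group overflows more.

I know that Ensembl's release 112 annotation of Atlantic salmon, a close relative, stops at ten transcripts per gene, probably for technical reasons. That gives me grounds to suspect the trout annotation, but doesn't tell me whether it has a ceiling, or where. If it does, and immune genes are the richer list, I'd probably report too narrow a gap.

I'll check for a ceiling before drawing anything, by counting distinct transcripts for every gene in our exact release, unfiltered. An abrupt stop at a low or round number would be suspicious, especially with genes heaped on it. If trout long reads are available, I'll see whether those genes exceed it.

If the tail fades to a few isolated high counts, I can keep every gene. Otherwise the last value means "this many or more", and I'll label the final bin accordingly, give each list's share in it, and calculate means only for genes below it in both lists. I'll then do an expression-stratified permutation Wilcoxon test with those genes removed, repeat it with them tied highest, and report any disagreement.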